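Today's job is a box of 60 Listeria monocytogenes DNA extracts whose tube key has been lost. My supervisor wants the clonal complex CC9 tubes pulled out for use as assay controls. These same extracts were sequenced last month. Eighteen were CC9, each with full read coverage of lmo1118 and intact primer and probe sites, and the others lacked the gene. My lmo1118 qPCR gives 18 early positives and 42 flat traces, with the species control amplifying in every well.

A hasty shortlist of positives would miss CC9 members that had lost lmo1118, if these were uncharacterised factory isolates. In that situation, one positive reference would prove little, and I would exclude isolates only after assigning them to another complex.

But I have reads from these very extracts, and every CC9 among them carries an intact target. The controls worked, and my 18 positives equal the known count. No CC9 is left to hide among the negatives. I'll pull those 18 tubes and put the other 42 back, with no extra assays.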